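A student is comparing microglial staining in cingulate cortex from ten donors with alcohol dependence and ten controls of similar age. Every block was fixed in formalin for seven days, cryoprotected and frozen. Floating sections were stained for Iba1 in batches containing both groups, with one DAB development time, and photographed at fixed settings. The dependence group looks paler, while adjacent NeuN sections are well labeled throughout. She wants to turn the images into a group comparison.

Start with how a pixel becomes dark. Antibody binds accessible protein, peroxidase deposits DAB, and the deposit reduces transmitted light. Below saturation, optical density can be approximated as OD = b + kA(t)P. Here b is background, k reflects staining conditions, P is the amount of protein, and A(t) is its detectability after fixation time t.

After background subtraction, the group ratio is therefore the product of three ratios, those of k, A and P.

The ratio of A matters when brains have spent different numbers of years in formalin. Iba1, NeuN and Nissl staining can weaken while GFAP can strengthen. The individual antibody matters too: NeuN ab177487 may fail by five years, whereas ab104224 can work at twenty. Such collections need antibodies tested in old tissue and groups matched for duration.

Here every block had seven days, so fixation duration contributes equally and cancels. Shared batches likewise balance k. The ordinary analysis follows.

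1. Sample the same layers in every donor, with diagnoses concealed.
2. Measure blank-slide brightness I₀, and convert each pixel's brightness I using OD = log₁₀(I₀/I).
3. Subtract background, measured in sections processed without primary antibody.
4. Average within fields and then within donors, because donors are the independent units.
5. Calculate the difference between group means and its standard error, √(s₁²/10 + s₂²/10), where each s is a group's standard deviation.
6. Report the difference with a Welch confidence interval, and plot every donor.

Evidence about prolonged fixation is limited and varies among laboratories, so she should check intensity against duration if she later adds archival brains. The present data need no such adjustment. A reliable decrease can be reported as lower Iba1 immunoreactivity in the dependence group. Because DAB is only semiquantitative, it does not give an exact change in protein or cell number.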